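A coatings chemist might assume that acrylic film sealed with water is ready to measure after a few heating cycles. Yet one fraction of bound water appears absent then, and shows up after a week's immersion, probably because penetration is slow. Measuring on a convenient schedule can turn "not yet" into "none".

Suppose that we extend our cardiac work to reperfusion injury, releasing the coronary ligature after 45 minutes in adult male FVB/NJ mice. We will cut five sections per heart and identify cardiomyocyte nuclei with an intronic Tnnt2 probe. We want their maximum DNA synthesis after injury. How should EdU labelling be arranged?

Here too we must time a process of unknown speed. Dosing during the early inflammation, like scanning freshly wetted film, could give a false zero. Unlike soaking, though, this response may fade, so we must bracket it.

After permanent ligation in these mice, synthesis has an unexplained peak around days 12–15, reaching only about 0.5% of border and 2% of infarct cardiomyocyte nuclei. First-week labelling finds a tenth as much or less. Reperfusion may shift the dates, so locate them:

1. Assign cohorts to staggered four-day windows spanning three weeks, including days 12–15.
2. Inject 200 µg EdU intraperitoneally daily.
3. Harvest two days after each final dose.
4. Count thousands of cardiomyocyte nuclei, keeping zones separate.
5. Adopt the highest window, extending the pilot if it is the last.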